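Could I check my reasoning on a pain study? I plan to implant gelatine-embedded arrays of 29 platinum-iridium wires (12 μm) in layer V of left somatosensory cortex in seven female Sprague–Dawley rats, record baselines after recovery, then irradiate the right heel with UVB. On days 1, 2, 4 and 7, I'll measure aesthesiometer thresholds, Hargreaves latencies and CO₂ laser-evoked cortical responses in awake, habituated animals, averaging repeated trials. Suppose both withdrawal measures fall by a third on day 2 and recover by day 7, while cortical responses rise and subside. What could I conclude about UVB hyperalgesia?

You could conclude that UVB produced reversible mechanical and heat hyperalgesia, accompanied by larger nociceptive responses in somatosensory cortex. Each rat is its own control, and two different withdrawal tests agree, with a day 2 peak that fits UVB inflammation. Could the implant settling or the repeated testing mimic that? I'd expect those to cause a sustained drift, and they would hardly make cortical responses rise and subside just as both behavioural measures fall and recover. Recording awake also removes varying anaesthetic depth as an explanation. So your reasoning holds, with the cortical response serving as a correlate of the hyperalgesia, whether the amplification arises in skin, spinal cord or brain.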